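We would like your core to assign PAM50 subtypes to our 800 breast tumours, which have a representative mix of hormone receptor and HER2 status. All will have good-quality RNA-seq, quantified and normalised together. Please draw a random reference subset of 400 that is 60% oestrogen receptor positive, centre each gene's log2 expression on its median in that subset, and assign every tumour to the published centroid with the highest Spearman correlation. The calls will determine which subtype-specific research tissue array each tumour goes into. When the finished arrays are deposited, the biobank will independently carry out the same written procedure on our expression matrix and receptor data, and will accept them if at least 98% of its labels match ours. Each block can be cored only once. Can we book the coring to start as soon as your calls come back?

The biobank's threshold allows 16 disagreements among 800 tumours, so what could differ between their run and ours? They will use the same matrix and receptor data, which removes RNA quality and normalisation as sources of disagreement. The centroids are published, and Spearman correlation gives the same answer for the same inputs. A representative cohort should also supply the 240 receptor-positive and 160 receptor-negative tumours required.

The random draw, however, will differ. Following your wording, they will pick their own 400. Fixing the proportion at 60% keeps the two references similar, but each gene's median will still differ between them by something like a twentieth of its standard deviation. That is enough to swap some gene ranks within a tumour and move its correlations by perhaps 0.01 or 0.02. The shifts won't fully cancel across the 50 genes, because many, especially the proliferation genes, move together.

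A clear basal-like tumour will keep its label. Luminal A and luminal B, though, divide a continuum, and many tumours lie near that boundary or the one with normal-like. If a tenth of your cohort is close enough to be vulnerable and a quarter of those switch, that is 20 disagreements. I can't give the true number without the data, and you might pass, but two correct analyses could quite plausibly miss 98%. You would find out with the cores already in the arrays and no way to take them again.

This is cheap to prevent. We can draw the subset once and write its 400 sample identifiers into the procedure, which is more dependable than sharing a random seed across different software. Borderline tumours will remain biologically ambiguous, but I would then expect their labels to reproduce essentially exactly.

Please don't book coring on our calls alone. Have the biobank agree to that fixed reference list and reproduce the labels while the blocks are still intact, and start coring once they confirm the match.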